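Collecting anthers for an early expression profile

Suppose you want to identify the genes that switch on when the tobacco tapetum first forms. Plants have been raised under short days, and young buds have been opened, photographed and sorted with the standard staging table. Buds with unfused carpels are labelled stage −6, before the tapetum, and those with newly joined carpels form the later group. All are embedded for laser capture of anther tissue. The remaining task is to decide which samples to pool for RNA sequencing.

Most people would pool by the existing labels. However, carpels close slowly, and under short days the inner tapetum appears roughly two days before their tips fuse. The "before" pool would therefore contain tapetum, masking the genes you want.

Instead, examine sections from every bud, scoring carpel fusion, inner tapetum and outer tapetum separately. Measure pistil length in those sections and order the buds by it. Pool anthers from just before and just after the inner tapetum appears. If every bud already has one, collect younger buds whose carpels are barely arching.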